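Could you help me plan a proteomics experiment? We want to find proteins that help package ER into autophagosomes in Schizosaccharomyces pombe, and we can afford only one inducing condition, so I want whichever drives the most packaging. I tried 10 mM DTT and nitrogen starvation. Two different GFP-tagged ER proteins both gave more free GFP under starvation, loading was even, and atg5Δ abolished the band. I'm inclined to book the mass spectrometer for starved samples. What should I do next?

Hold the booking until you have compared the conditions without relying on cleavage. DTT can inhibit proteolysis in the vacuole, so it could package more ER and still release less GFP. Both reporters share that weakness, and neither even loading nor atg5Δ can reveal it.

1. Set up untreated, 10 mM DTT and nitrogen-free cultures from common starters. Take every measurement at matched times, initially 12 hours.

2. Put most of your effort into measuring capture in fsc1Δ cells, where autophagosomes accumulate because fusion with the vacuole is defective. Fix with 1% glutaraldehyde and 4% potassium permanganate for thin-section electron microscopy. Score double rings, meaning autophagosomes with a membrane ring inside, in over 50 cells per condition. Keep one rule for selecting cells and report double rings per cell. A total count would mix in bulk autophagy.

3. Treat fsc1Δ yep1Δ cells identically, scoring ordinary autophagosomes as well. Labs disagree about how selective this deletion is, so loss of double rings supports specificity only if ordinary autophagosomes remain under that treatment.

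4. In fusion-competent cells, image your reporter with Cpy1-mCherry. After background correction, calculate the vacuole's share of whole-cell GFP and subtract the untreated share. Treat this as an estimate, since it is sensitive to vacuolar pH and has not been validated.

5. Repeat your blots in parallel, and record them separately as evidence of autophagy-dependent processing.

6. Give the proteomics slot to the condition with greater capture and delivery. If that is DTT, its faint band points to impaired degradation and is no reason to reject it.

Starvation may still come out ahead. Support for a reversed ranking in S. pombe is slim, protease inhibition is an unproven explanation for it, and the rings are identified as ER only by appearance. No established factor will correct your existing blots, so make this comparison at the dose and time you intend to use for proteomics.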